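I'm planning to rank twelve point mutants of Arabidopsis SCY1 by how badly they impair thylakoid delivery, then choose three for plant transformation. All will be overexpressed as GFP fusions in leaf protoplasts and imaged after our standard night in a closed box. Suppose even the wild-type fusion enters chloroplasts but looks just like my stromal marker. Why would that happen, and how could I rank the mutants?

Incubate the transfected cells for 12 hours under growth chamber lights, in 1 ml of W5, during the donor plants' day. Overexpressed SCY1-GFP is imported in darkness but stalls in the stroma, and light brings it to thylakoids. The reason is unresolved. Light may provide ATP or proton motive force, or excess fusion may swamp the targeting machinery in darkness. With wild type stalled, you have no baseline for spotting defects. Keep a matched dark well for each untested mutant, but rank them by chlorophyll overlap against wild type in light.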